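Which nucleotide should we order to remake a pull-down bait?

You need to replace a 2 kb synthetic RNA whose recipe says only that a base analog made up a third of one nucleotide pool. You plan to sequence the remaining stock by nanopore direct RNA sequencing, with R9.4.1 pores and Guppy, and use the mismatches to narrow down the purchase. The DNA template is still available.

The order depends on identifying the parent base, so rank individual positions against controls before buying anything. Mismatches totaled by base can send you to the wrong reagent. Both biotinylated cytidine and pseudouridine raise those totals chiefly at U, so you could buy a UTP analog for a bait made with modified CTP.

**What should I do?**

1. Make two independent unmodified preparations from your template. Also make a standard with one part biotinylated CTP to two parts CTP.
2. Sequence these and the bait with the same pores and calling settings.
3. At every position, divide mismatches by the sum of matches and mismatches.
4. Subtract that position's control rate. The ideal normalization is unsettled, but subtraction is a fair start.
5. Sort the results and tally reference bases in the first 100 and last 100 positions. Your candidate is the base enriched at the high end compared with the low end.
6. Before trusting it, analyze the standard by both pooling and ranking. Pooling shows whether the misleading U rise occurs on your template, and ranking should return C. Also rank one unmodified preparation against the other to see how much enrichment appears without an analog.

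**Is this certain to work?**

No. It identifies C for biotinylated cytidine, m5C and hm5C, A for m1A and m6A, and U for pseudouridine, but that knowledge comes from a single synthetic template. Success with smaller proportions or mixed modifications isn't established. It fails for partial 2′-O-methylation and can name the wrong base at full substitution. A correct C result also won't tell you which cytidine analog was used.

**What should I order?**

If the standard fails to rank as C, or the controls alone produce similar enrichment, hold the order and send the bait for mass spectrometry. If both checks pass, shortlist analogs of the candidate base, settle the exact chemistry from purchasing records or a specific assay, and order that one.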